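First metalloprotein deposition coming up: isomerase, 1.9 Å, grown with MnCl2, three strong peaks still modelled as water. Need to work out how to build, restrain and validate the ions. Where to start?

Start with an anomalous difference map, reprocessing with Friedel pairs separate if necessary. Manganese gives about 1.3 anomalous electrons near 1 Å, so peaks above 4 to 5 sigma support a metal, though their absence doesn't exclude one. Stray zinc also gives peaks and can outcompete added manganese. If possible, collect either side of the edges of Mn, Zn and any other metal seen by fluorescence: a peak jumping at two edges means a mixture. Otherwise, call manganese provisional in the deposition.

Replace the convincing waters with MN (or the metal identified) in Coot and complete the coordination shell, usually octahedral for manganese, with Mn to O distances around 2.15 to 2.2 Å and Mn to N around 2.2 to 2.3 Å. Generate distance restraints with phenix.metal_coordination, leaving angles free. Refine occupancy if the B factor clearly exceeds those of the ligands.

Then inspect the difference map and run CheckMyMetal and the wwPDB validation server, confirming that the metal links reach your mmCIF. Judge each peak separately: contacts near 3.2 Å to amides or arginine suggest chloride, which you also added.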